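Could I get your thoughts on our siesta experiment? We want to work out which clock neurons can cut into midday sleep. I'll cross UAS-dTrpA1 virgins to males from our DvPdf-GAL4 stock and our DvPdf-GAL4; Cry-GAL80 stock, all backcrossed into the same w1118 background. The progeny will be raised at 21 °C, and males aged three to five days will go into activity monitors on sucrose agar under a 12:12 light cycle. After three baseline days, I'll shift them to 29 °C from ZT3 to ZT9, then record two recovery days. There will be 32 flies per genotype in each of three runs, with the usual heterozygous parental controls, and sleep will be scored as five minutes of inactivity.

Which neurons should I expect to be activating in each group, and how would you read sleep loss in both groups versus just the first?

With DvPdf-GAL4 alone, you should activate the PDF-positive small and large LNvs, the fifth small LNv and about four LNds per hemisphere. Cry-GAL80 should remove the LNvs and the CRY-positive LNd, leaving roughly three CRY-negative LNds. I am more confident of those classes than of the exact counts.

Heat alters the siesta by itself, but your parental controls receive the same shift, so you can compare each genotype's change from baseline with theirs. Backcrossing deals with most background effects, and 21 °C should keep dTrpA1 largely quiet during development. Males sleep heavily at midday, giving you plenty of room to detect a loss. Your cross direction is also fine provided the paternal transgenes are autosomal, as your notation implies.

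The weaker point is that the flies you test will carry only one copy of Cry-GAL80, whereas the expected pattern may hold only at the higher dose in a homozygous stock. Suppression could be incomplete, and a little residual dTrpA1 in the arousal-promoting large LNvs might be enough to wake a fly. Both groups would then lose sleep, and you would credit the LNds for something the LNvs did. I don't know that your insertion leaks, but none of the parental controls could reveal it.

Run the experiment as designed, and alongside it cross both driver stocks to a strong UAS-GFP, raise the sons identically and stain about ten brains each for GFP and PDF. If only the expected LNds remain labeled, sleep loss in both groups suggests that those CRY-negative cells are sufficient to cut into the siesta, without excluding a contribution from the others. Loss in the first group alone means the effect needs activation of cells that Cry-GAL80 removes, either alone or with the remaining LNds, but it does not single out the PDF neurons. If LNvs still show GFP, loss in both groups cannot be assigned to the LNds.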